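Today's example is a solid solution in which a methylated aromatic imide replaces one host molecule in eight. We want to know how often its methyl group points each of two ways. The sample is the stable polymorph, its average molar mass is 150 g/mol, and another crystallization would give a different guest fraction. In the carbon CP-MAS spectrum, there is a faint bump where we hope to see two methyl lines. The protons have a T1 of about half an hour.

How many scans can we afford? At this rate, we get fewer than forty a day, and fitting that bump may take tens of thousands. Patience will not get us there.

What can get us there is a ball mill and a few milligrams of copper(II) chloride. Milled together vigorously, with no solvent, the salt and the sample can give a proton T1 close to one second, with the polymorph preserved. A thousandfold shorter T1 means about thirtyfold better signal-to-noise for the same time. People overlook this because they expect a dry dopant to affect only surfaces. But protons exchange magnetization, and that is probably how the whole crystallite feels the copper.

Here is the bench procedure. First, obtain a diffraction pattern and store some original powder. Second, weigh the anhydrous salt for a mole fraction of 0.016. Multiply the sample mass by 134.45 over the mean molar mass, then by 0.016 over 0.984. Our 200 mg portion needs 2.9 mg. Third, mill it dry for thirty minutes at thirty hertz.

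Fourth, repeat the diffraction. New lines indicate another phase, a halo indicates amorphous material, and shifted lines suggest a change in guest content. If you find any, use softer conditions on a new portion.

Fifth, determine T1 by saturation recovery. Spread the delays logarithmically around a second, from 0.01 to 30 s, and include a handful of very long ones to reveal any sluggish fraction. If needed, use more copper or more milling, then reassess structure and linewidths. Sixth, run overnight with a recycle delay of 1.3 times your measured value.

Seventh, test the fitted ratio against something independent, perhaps occupancies from an undoped single crystal. The lattice can survive while the populations change.

Treat the numbers as a first attempt, because the evidence covers just one material. Be especially wary with solvates, metastable forms, and anything that amorphizes easily or reacts with copper.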